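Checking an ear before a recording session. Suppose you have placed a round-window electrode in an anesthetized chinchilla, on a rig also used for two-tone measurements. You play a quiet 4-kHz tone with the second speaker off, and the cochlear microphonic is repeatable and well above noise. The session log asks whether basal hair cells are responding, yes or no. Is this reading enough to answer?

Yes, it is. Signal becomes a problem when you add a moderate suppressor near the probe frequency and subtract the suppressed response from the unsuppressed one. That leaves a small residual even in healthy chinchillas, which matters when you are trying to locate damage.

Here only one tone is playing, nothing is subtracted, and the log asks for no particular cochlear place. The probe-alone microphonic is enough for a gross check of basal hair cells. Note its amplitude and the noise floor, enter "yes," and continue with the session.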